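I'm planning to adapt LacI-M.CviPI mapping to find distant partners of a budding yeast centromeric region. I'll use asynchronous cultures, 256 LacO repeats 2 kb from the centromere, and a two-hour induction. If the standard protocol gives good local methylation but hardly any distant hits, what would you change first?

**Best answer:** Notice that your sensor is next to something held in place. Restraint probably lets a sensor go on touching adjacent material while cutting down its rarer, far-flung meetings. A yeast centromere is tied to the spindle pole body by a microtubule, so your array may undersample, making the region appear to have little company.

At nuclear pore attachment sites, arrays within about 3 kb pick up several-fold to over tenfold fewer distant contacts than those 6–9 kb out. For centromeres this is only a suspicion, but I would test position first. Build strains at about 8 kb and, since the useful distance may differ, about 15 kb, keeping both clear of Mlp1 peaks. Process them alongside the original and an enzyme-only control. If distant hits rise while local signal stays level, use an offset array for your survey.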